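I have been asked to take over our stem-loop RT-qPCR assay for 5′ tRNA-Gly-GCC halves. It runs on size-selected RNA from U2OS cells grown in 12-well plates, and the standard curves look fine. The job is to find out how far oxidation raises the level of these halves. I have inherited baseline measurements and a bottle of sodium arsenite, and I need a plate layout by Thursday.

I should use 100 µM menadione for 2 hours, with wells for vehicle, 5 mM N-acetylcysteine (NAC), and menadione plus NAC. This antioxidant abolishes menadione-induced halves but leaves arsenite-induced cleavage intact, so I couldn't credit an arsenite signal to oxidation.

Whatever instrument counts them, halves build up most when RNases leave their inhibitor RNH1 and oxidation disables the RTCB ligase. Menadione does both. Arsenite only frees the RNases, and peroxide only inhibits RTCB.

Labs report mixed results, so I'll verify rescue here, including with a non-thiol antioxidant, since NAC can react with menadione.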